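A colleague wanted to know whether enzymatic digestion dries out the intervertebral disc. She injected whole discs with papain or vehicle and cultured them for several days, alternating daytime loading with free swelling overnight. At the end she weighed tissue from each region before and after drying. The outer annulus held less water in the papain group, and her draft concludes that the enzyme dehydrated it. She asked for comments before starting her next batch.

Comparing treated discs with vehicle discs is standard, but reading the gap as water loss assumes that the controls stayed at their native hydration. In medium, the control outer annulus can swell, probably because the surrounding muscle and ligament are gone. Papain-treated tissue can then look dry while remaining close to fresh. Her two groups cannot reveal which one moved.

The essential repair is a day 0 group from the same animals. She should randomize each animal's discs among day 0, vehicle and papain, wash them identically, and sample the day 0 discs on the day of dissection. She should also decide beforehand how small a difference will count as a match.

Both cultured groups should be harvested at the same point in the loading cycle. From every disc she should cut about 50 mg each of outer annulus, inner annulus and nucleus, weigh the pieces at once, and lyophilize them to constant mass. Percent water is 100 × (wet − dry)/wet. For each region she then needs vehicle minus day 0, papain minus day 0, and papain minus vehicle, with animal in the model and confidence intervals adjusted for multiple comparisons.

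Her conclusion stands if papain tissue falls below day 0. If vehicle tissue also rises, she should report both contributions. If vehicle tissue rises while the papain minus day 0 interval fits inside her margin, she should write that treated tissue lacked the swelling associated with culture, without calling this protection.

Glycosaminoglycan in the dried tissue and medium will tell her whether the enzyme worked and where. An outer annulus water gap does not establish local digestion.

Evidence for this swelling is limited, and findings vary among laboratories. A small pilot of fresh and vehicle discs would show whether it happens in her system and how many animals she needs.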